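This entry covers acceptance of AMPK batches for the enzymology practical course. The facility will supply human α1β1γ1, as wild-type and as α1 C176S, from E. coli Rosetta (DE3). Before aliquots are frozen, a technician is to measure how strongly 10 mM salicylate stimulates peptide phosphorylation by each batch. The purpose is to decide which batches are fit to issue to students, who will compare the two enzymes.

A salicylate response arises from binding at a pocket that phosphorylated β1-Ser108 stabilises, so it reflects phosphorylation as well as protein quality. In this host, wild-type emerges roughly 60% phosphorylated there and C176S has none detectable. Those levels come from separate preparations, so culture or detection differences could contribute. Expect sound mutant batches to respond poorly to salicylate alone, which means that a single pass mark would discard good enzyme.

1. Confirm the construct. Cys176 lies two residues after the threonine conventionally called Thr172, so the numbering can mislead.
2. Purify both variants in parallel and blot for pSer108, pThr172 and total β, with CaMKK2-treated wild-type as the positive control. Expect pSer108 only in wild-type. If both have it, dephosphorylate them. If neither does, the mutation is not needed to remove it.
3. Judge mutant function with A-769662 plus AMP. This step matters most for acceptance, because the pair activates untreated C176S synergistically. Each also works alone after CaMKK2 treatment.
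4. Match phosphorylation so that students can compare the enzymes fairly. First try dephosphorylating both or, for activated stocks, incubating both with CaMKK2 and MgATP until pThr172 and pSer108 plateau. Confirm occupancy by mass spectrometry where possible, since the substitution could affect antibody binding.
5. For a class on Ser108 itself, treat C176S with ULK1 and MgATP, trying 30 minutes first, and confirm pSer108 without pThr172. Expect stronger activation by 10 mM salicylate than in a sample without ULK1. Supply an S108A control, because ULK1 also phosphorylates other sites.
6. Record the isoform and host. The loss of pSer108 is known for this combination and needs checking in others.

Accept mutant batches that respond to A-769662 plus AMP, and issue them for comparison only alongside wild-type of matching phosphorylation.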